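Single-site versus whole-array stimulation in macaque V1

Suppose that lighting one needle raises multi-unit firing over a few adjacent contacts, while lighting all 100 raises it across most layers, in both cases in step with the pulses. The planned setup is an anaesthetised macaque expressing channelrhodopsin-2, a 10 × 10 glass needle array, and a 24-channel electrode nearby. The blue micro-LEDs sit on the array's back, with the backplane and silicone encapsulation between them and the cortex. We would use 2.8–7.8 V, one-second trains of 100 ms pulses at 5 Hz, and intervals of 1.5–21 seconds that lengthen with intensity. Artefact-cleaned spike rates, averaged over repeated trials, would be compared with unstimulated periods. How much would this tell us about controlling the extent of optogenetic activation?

Starting at the LEDs, most of your electrical power becomes heat, which could build up and alter firing. However, it arises behind the backplane and silicone, and the longer pauses at higher drive let it dissipate. To mimic your result, it would have to switch firing on and off five times a second at depth. Heat takes roughly seconds to diffuse a millimetre, so any that arrives should mainly cause slow baseline drift.

The light travels down the needles, with some leaking or scattering. That broadens the illuminated volume, but a response confined to a few contacts shows that single-needle spread is limited. Light reaching the electrode can cause artefacts, although these are mostly slow or confined to pulse edges and are distinguishable from spikes after cleaning.

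Channelrhodopsin then turns light into spikes, which recruit other neurons. Your final rates therefore include synaptic spread, and omit cells beyond the electrode's reach.

This would be good evidence that the illumination pattern controls the extent of optogenetically evoked activity, from local to spanning most layers along your electrode track. Heating is an unlikely explanation. Onset latencies would help if you also want to distinguish directly driven layers from those recruited synaptically.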